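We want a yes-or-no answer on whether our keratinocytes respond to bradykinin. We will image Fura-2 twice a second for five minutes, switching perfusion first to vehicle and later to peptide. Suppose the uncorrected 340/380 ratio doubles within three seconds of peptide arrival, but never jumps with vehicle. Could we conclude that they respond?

Best answer: You are leaning on an internal reference, and a shifting reference can manufacture change. In a mouse ear irradiated on one face, the shaded face loses deep pigment and so inflates the apparent darkening opposite.

Fura-2's two signals can fade unequally, so amplitudes and recovery times often need correction with an exponential extrapolated from pre-stimulus frames alone. Your traces may well drift too. But fading produces a smooth, gradual trend, which cannot double the ratio in three seconds just as peptide arrives.

So yes, that result would show a response. Compare the frames immediately before and after each switch, and report the uncorrected traces with their vehicle controls.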